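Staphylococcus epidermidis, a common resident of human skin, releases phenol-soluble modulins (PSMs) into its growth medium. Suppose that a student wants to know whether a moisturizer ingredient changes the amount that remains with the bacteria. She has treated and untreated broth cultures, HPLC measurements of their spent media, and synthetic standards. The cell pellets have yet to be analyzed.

The pellets should be extracted whole. Vortex each for 10 minutes in 6 M guanidine hydrochloride, using 300 µl per 5 ml of culture, and centrifuge at about 20,000g for 5 minutes. Dry the supernatant, extract it with 40% acetonitrile, and centrifuge again. Dry a measured portion and redissolve it in water for HPLC against N-formylated standards.

Breaking the cells first seems more thorough. In S. aureus, however, lysostaphin digestion followed by CHAPS detergent yields more protein but less PSM than washing intact cells with CHAPS or guanidine. These amphipathic peptides may stick to liberated proteins or lipids and leave with the debris. A cleared lysate therefore cannot be called the total, and subtracting a wash from it does not give the intracellular amount.

The explanation is untested, and the loss may differ in S. epidermidis. To check, divide a pellet into intact and lysed portions, each with and without known peptide added before centrifugation. Recovery is the spiked result minus the unspiked result, divided by the amount added.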